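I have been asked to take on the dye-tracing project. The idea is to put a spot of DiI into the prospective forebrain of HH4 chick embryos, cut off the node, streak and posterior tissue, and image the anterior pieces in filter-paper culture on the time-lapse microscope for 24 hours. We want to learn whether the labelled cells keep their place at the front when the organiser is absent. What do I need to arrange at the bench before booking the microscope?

I should close each midline slot and confine the tissue tightly before filming. Otherwise the neural plate halves can collide and fold backwards into the opening, and my tracks would show forebrain carried rearward by the shape of my cut. Free spreading possibly adds to this.

I will ease the sides into contact with an eyelash knife, then surround each piece with close-set membrane burns from a 250°C soldering iron. Together these heal the midline and keep HH4 brain regions in order for a day. I will record the axis and start each film only after confirming that the edges touch.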